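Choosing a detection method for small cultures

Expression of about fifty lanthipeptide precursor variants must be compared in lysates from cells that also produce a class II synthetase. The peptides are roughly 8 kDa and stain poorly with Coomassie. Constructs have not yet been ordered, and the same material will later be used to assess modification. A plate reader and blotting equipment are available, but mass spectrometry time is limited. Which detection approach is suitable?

Use a sandwich ELISA, with an N-terminal His6 tag for capture on nickel plates and a C-terminal HA tag for detection. It handles fifty variants easily, reports only full-length peptide, and avoids the staining and transfer problems of small peptides. The His tag also lets you purify the same material later. Keep Ser, Thr and Cys out of the linker, and leave the synthetase without a His tag.

A tag on the core is part of the substrate, and the highly charged FLAG can prevent ring formation by ProcM, so HA is the safer start. Other class II enzymes may differ, so compare modification of your parent peptide with and without the C-terminal tag before ordering everything.

Grow triplicate 1 to 2 mL cultures in deep-well plates, normalize by cell density, and lyse without EDTA or DTT. Bind three or four dilutions, starting around 1:10, for an hour, then detect with anti-HA HRP and TMB. Include empty-vector lysate and a standard curve of purified parent peptide on each plate, since saturated wells make every variant look alike. Freeze the remaining lysate in aliquots.

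Check a few high and low expressers by western blot, using a Tricine gel, 0.2 µm PVDF and a short transfer. Include the pellets, because precursors are often insoluble. If much of the peptide is there, extract in 8 M urea and dilute before capture. A dot blot is a cheaper option if a rough ranking is enough, while a HiBiT tag is better for very low expression if your reader measures luminescence.

Decide on the modification assay before ordering, as tag signal alone says nothing about rings. If your variants can tolerate a factor Xa site inside the ring, HA retained after digestion and reduction indicates cyclization. A control without synthetase must lose its signal. If the cores must stay unchanged, purify the best expressers on nickel resin and batch them into one MALDI session. Each dehydration removes 18 Da, and N-ethylmaleimide adds 125 Da per uncyclized Cys after reduction.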